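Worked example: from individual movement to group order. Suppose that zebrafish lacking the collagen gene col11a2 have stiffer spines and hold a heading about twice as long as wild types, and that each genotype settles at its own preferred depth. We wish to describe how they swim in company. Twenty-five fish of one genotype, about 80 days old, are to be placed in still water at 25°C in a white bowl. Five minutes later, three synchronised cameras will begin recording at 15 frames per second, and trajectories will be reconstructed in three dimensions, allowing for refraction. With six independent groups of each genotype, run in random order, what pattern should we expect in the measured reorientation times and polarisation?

Your reorientation time responds to anything that changes a fish's heading, including its own turns, its neighbours and the wall. Polarisation measures how well headings agree at one instant. If both genotypes align with neighbours similarly, holding a heading longer means that less alignment is lost between encounters, so the mutants should be more ordered.

The main rival is the bowl, which narrows with depth. Deeper fish have less room and meet the wall sooner, so if wild types sat lower, they could turn more often even with no intrinsic difference. To produce a twofold gap, however, the wall would have to cause about as many turns as everything else combined. At roughly 10 cm per second, with headings lasting roughly half a second to a second, a straight run covers 5 to 10 cm. You don't give the dimensions, but a bowl suited to tracking 25 fish in three dimensions is probably several runs across, except at the very bottom. Confinement should therefore modify the gap without creating or erasing it. If geometry were the whole explanation, the genotypes would look alike at matched depth and distance from the wall, which your trajectories let you check.

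Five minutes is also a short settling time, and lingering alarm can make fish dive and school tightly. Both genotypes receive the same handling, though, so this should mainly add drift and scatter unless their recovery differs markedly.

Expect longer reorientation times in the mutants, approaching twice the wild-type value, though neighbours and walls may compress the ratio. Their polarisation should also be higher at comparable speed and spacing, but it need not double. Twenty-five randomly oriented fish already score about 0.2, so judge order against that baseline. Across groups, polarisation should rise with persistence length (speed times reorientation time) relative to neighbour distance, with mutants towards the ordered end.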